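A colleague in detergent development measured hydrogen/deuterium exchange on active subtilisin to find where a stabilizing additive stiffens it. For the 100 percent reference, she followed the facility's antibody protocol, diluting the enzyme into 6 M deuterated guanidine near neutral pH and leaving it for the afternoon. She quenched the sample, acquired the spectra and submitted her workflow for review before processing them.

Most people would process these files and, if reference peptides were missing, adjust the quench or pepsin digestion. That cannot restore anything subtilisin cut during the afternoon. Guanidine may not stop a protease before it attacks itself, and even enzymes restricted to short substrates can be affected.

I recommend remaking the reference as a pair. Pretreat one portion of folded enzyme with a tight-binding active-site inhibitor and confirm inactivity. A 13-fold molar excess for 30 minutes at 25 °C is only a first guess. Leave the second portion with vehicle, since covalent modification can conceal the catalytic peptide. Exchange both for three hours at 25 °C with reductant and 6 M deuterated guanidine, matching the samples' deuterium content and workup.

Use the protected portion to normalize cleavage-prone peptides, and the vehicle portion for the catalytic peptide if detectable. Leave peptides with neither value uncorrected.

Support for this precaution comes from one other enzyme, so compare intensities against undeuterated subtilisin. Losses that fit its broad specificity and are prevented by inhibitor indicate self-digestion.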